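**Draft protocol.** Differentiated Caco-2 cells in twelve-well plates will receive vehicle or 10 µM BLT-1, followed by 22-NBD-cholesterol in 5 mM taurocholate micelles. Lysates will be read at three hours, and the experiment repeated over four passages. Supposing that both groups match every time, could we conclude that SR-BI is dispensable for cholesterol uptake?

**Comments.** Every repeat shares one label. An appendage that changes a molecule's interactions does so reproducibly, so agreement cannot expose it. A mutant kinase tagged with green fluorescent protein can gather at cilium tips in clone after clone, possibly through tag self-association, yet stop doing so with another tag.

Here the NBD group probably permits entry that bypasses SR-BI. Matching groups are expected even with an active receptor, so the conclusion wouldn't follow.

NBD can hide SR-BI activity, making probe choice more important than repetition. Other labs' findings are mixed, so check locally:

1. Pilot BLT-1 with both NBD and 21-methylpyrenyl-cholesterol, each at 5 µM.
2. Wash with 2 mM taurocholate, lyse in 0.5% SDS, and read against standards in lysate.
3. Expect NBD near 100% of vehicle and pyrene below 40%.
4. Test NBD against ezetimibe and transporter knockdown before describing it as passive.
5. Base the conclusion and sample size on the responsive tracer.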